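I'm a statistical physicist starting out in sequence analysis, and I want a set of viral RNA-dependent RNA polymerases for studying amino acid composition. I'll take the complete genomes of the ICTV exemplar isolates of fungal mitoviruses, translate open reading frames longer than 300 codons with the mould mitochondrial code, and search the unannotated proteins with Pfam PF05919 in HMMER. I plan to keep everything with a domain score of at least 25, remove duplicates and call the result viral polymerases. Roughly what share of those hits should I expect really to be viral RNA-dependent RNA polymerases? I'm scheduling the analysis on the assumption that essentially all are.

The share depends mostly on what enters the search. A fungal mitovirus genome is a small RNA, typically two to four kilobases long, that usually encodes a single protein, its polymerase. PF05919 describes that very family. Mitovirus-derived sequences also occur in host genomes, notably plant mitochondrial DNA, and would complicate a search of a general database. Starting from ICTV exemplar virus genomes gives those relics practically no way in.

Translation is the next place where sequences could be lost. Many fungal mitoviruses use UGA for tryptophan, so the standard code would break their polymerases into fragments and favour those with few such codons. The mould mitochondrial code reads them correctly. The length filter should discard little of value, since these proteins generally run well beyond 300 residues.

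An occasional long reading frame on the opposite strand or in another frame could pass that filter. Its translation would not resemble the polymerase, however, and a chance score of 25 bits is very unlikely in so small a collection. Real family members should mostly score far higher. The threshold is more likely to lose an unusually divergent polymerase than to admit an unrelated protein, which affects completeness rather than purity. Removing duplicates changes little because exemplars already represent separate species.

The expected share is therefore essentially 100%, with high confidence, and quite possibly there will be no false hits at all. The analysis can go ahead as scheduled.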